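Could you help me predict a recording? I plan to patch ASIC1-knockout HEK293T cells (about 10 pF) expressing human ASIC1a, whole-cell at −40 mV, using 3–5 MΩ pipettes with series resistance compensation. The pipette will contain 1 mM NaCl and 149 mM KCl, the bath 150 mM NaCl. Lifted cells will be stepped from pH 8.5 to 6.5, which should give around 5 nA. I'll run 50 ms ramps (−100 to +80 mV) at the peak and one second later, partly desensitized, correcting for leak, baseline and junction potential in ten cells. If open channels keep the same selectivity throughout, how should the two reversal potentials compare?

Constant selectivity gives a constant reversal potential only if the ion concentrations stay put, so it is worth checking how much sodium this current brings in.

A 10 pF cell holds roughly 2 pL. A 5 nA current carries about 50 fmol of sodium per second, so allowing for desensitization, roughly 20–30 fmol enters between your ramps. That is about 10–15 mM on top of a starting 1 mM. Exchange through a 3–5 MΩ pipette takes several seconds or longer, so most of that sodium will still be there at the second ramp.

Taking a sodium-to-potassium permeability ratio of about 10, the initial reversal potential is 58 × log[150/(1 + 14.9)], or about +57 mV. With internal sodium near 12 mM and potassium correspondingly lower, it falls to about +44 mV. Series resistance compensation and your other corrections cannot remove this, because the gradient really has changed, and averaging ten cells will only make the shift more convincing.

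To test selectivity itself, use outside-out patches or currents of a few hundred picoamps, or hold near the reversal potential between ramps. A shift from accumulation should shrink with the charge that has entered.

As planned, expect the later reversal potential to be less positive, by roughly 10–15 mV, even though the channels' selectivity is unchanged.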